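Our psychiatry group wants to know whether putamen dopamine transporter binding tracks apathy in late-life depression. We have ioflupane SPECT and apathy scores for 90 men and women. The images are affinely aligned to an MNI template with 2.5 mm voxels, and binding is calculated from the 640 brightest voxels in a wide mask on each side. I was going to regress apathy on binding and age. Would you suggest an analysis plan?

Recalculate binding before fitting anything, because your measure partly reflects head size. That adds noise and, since women's heads are smaller on average, can bring sex differences into your association. Striata scale as roughly intracranial volume^0.4, whereas affine alignment enlarges everything proportionally. A small-headed participant gets an outsized striatum, whose brightest 640 voxels give too high a mean.

Start with the absolute determinant, DET, of the 3 × 3 part of each transform. It must map native to template millimeters, so that small heads yield high values.

Then give each participant their own count, **N = round(640 × DET^0.6)**, which is 783 at a typical DET of 1.4. Your masks should hold well over the highest count. Binding on each side is the mean of those N brightest voxels divided by reference uptake, minus one. Use these values in your regression, and do not compare them with old normal limits.

This correction is not established for psychiatric research, so check that binding correlates less with DET afterward among participants with normal scans. Some dependence will probably persist.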